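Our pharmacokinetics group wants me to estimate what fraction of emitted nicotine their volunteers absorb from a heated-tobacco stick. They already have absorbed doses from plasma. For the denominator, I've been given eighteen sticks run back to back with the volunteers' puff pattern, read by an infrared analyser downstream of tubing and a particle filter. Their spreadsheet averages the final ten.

Condensate from this aerosol can build up along a sampling path and capture ever more nicotine, even where cigarettes read steadily. Those final ten could therefore shrink my denominator and inflate the absorbed fraction. I'll confirm the path started clean, then average from stick one, stopping before nicotine's yield drops or its peak slips behind a volatile gas such as acetaldehyde. Absorbed dose divided by that average gives my fraction. The onset isn't well characterised, so I'll ask for short repeats with washed lines and new filters to see whether size and timing recover.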